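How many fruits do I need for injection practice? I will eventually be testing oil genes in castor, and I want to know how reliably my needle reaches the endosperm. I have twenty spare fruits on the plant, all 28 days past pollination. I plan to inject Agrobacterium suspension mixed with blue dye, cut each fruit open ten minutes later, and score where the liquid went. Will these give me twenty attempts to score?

Inject all twenty and section each along the needle track, counting a hit when the dye lies inside the endosperm. Your success rate is hits divided by twenty.

Age becomes a problem when injected seeds must stay on the plant for about three weeks. Seeds as young as yours nearly all abort over that period, so oil experiments use 40-day fruits and allow for losing over half. Yours are opened after ten minutes, which leaves no time for abortion. Go ahead with the fruits you have, without adding extras.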